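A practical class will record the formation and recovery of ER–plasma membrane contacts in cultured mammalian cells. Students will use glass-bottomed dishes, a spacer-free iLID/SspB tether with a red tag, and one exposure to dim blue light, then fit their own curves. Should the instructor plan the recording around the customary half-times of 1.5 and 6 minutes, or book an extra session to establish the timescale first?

Borrowed timings describe a whole assembly, and may fail when its links are lengthened, probably because more links then engage. With these tethers, adding rigid spacers speeds formation, enlarges contacts, slows recovery and raises the final plateau. A recording timed for a short tether could end well before a long one had settled.

That error requires a difference in length between the construct in use and the one that supplied the numbers. Here there is none. The customary values describe a spacer-free optical tether in mammalian cells under dim light, which is what the class will use.

The instructor can plan from them directly. About five half-times covers each phase, giving eight minutes of illumination and thirty minutes of recovery, imaged in the red channel. Students then fit contact area as usual, with the recovery plateau free.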